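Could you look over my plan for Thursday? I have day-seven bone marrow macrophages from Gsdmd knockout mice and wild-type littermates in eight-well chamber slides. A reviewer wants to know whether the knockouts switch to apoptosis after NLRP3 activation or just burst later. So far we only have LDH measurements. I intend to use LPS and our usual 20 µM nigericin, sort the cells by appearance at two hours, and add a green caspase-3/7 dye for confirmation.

The most important change is to use 5 mM ATP. Nigericin can leave these knockouts looking necrotic while apoptotic caspases are active, probably because the ionophore upsets their osmotic balance. You could give the reviewer the opposite of the right answer. An endpoint dye won't rescue you, since pyroptotic cells turn green too.

1. Give both genotypes 100 ng/mL LPS for three hours. After the first hour, add your dye and 0.1 µg/mL propidium iodide.
2. Reserve a chamber for ATP plus an NLRP3 inhibitor, because ATP itself causes blebbing. Passing blebs are not death.
3. Take a baseline, add ATP, and film at once, collecting frames every few minutes and following some chambers beyond two hours.
4. Subtract green onset from red onset for each cell, letting the wild-type range define simultaneous.
5. Call cells apoptotic if they shrink, fragment and clearly turn green first, even if they later leak. Swelling with simultaneous colors means primary lysis. List mismatches as ambiguous.

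Not every lab sees this difference between triggers, so keep a nigericin chamber per genotype to check.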